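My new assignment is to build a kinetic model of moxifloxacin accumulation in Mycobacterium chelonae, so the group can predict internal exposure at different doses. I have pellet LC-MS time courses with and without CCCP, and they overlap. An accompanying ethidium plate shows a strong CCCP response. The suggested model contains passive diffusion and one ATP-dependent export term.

Omitting proton-driven export would build an untested assumption into every prediction. Ethidium can respond to CCCP while another pumped drug does not, though nobody knows how commonly. I'll retain that term and request knockdowns across transporter families. I need moxifloxacin accumulation ratios, depleted over undepleted, calculated separately in live and fixed cells. Because fixation halts pumping, a live-only rise suggests export, while a shared rise suggests permeability. Before assigning the term to a transporter, I also want the rise reversed by active protein but not by a similarly expressed inactive mutant.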